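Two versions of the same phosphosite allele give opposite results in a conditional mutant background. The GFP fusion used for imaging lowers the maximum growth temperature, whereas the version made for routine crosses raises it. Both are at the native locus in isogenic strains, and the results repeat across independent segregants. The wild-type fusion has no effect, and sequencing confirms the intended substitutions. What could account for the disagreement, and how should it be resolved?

Most likely, GFP and the substitutions together impair the protein, although each is tolerated alone. The wild-type fusion cannot exclude this, because it may have activity to spare. I would provisionally trust the suppression, assuming that version is untagged.

The crossing version could also mislead, however. A selectable marker or replaced terminator can alter expression of the gene or its neighbor, and any small epitope is itself suspect. Less likely, one original transformant carries a linked mutation, which independent segregants would share.

First compare the full construct maps and sequence both loci, including the flanks. Then make the allele without tag or marker, keeping the native UTRs, in two independent transformants. Spot these beside both existing versions and their matched wild-type controls, all in the conditional background, at 1°C steps across the growth limit.

If the clean allele suppresses, the fusion is responsible. If it enhances or does nothing, the crossing construct produced the suppression, and if its marked wild-type control also suppresses, blame the cassette. Blot the two fusions with anti-GFP at the restrictive temperature to check for destabilization.

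Base your conclusion on the clean allele. For imaging, try a longer linker, the other terminus or monomeric mNeonGreen, and require the fusion to reproduce the clean phenotype. Failing that, use immunofluorescence. Until then, treat the existing mutant images with caution.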